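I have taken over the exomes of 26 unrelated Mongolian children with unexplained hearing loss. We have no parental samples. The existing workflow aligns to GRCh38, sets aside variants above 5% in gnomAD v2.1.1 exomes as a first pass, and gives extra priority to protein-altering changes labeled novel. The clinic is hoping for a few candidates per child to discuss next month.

What does "novel" mean in this workflow? It only means that one lookup failed. Even a very common coding allele can be missing from an older resource, possibly through liftover, coverage or calling differences. We could be promoting harmless local polymorphisms to the top of each child's list.

So the reference data come first. After normalizing the calls, I will add current gnomAD exome and genome frequencies for the closest ancestry groups, plus ExAC, 1000 Genomes and any Mongolian panel I can obtain. A frequency over 5% in any source triggers the first-pass exclusion. Missing entries stay missing and earn no automatic bonus. Candidates shared by many children get checked in a further regional resource.

For tumor exomes, an upgrade like this can raise exclusions by around a quarter, but I don't know how well that carries over. Running both releases on our calls will tell me, using 100 × (new removed − old removed) / old removed.

Finally, I'll review exclusions for poor database quality and established deafness alleles, since broader filtering can also discard something real.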